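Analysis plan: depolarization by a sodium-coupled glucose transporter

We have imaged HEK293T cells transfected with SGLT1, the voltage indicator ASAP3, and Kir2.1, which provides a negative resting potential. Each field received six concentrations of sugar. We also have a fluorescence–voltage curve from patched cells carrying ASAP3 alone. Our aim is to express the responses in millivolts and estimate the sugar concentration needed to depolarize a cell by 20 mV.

A quick conversion with the existing curve would misstate the voltages, and therefore the sugar concentration. Kir2.1 changes ASAP3 itself, removing roughly half its response and moving its midpoint positive. The loss depends on channel expression, so no single correction factor will serve. We will proceed as follows.

1. We will repeat the key recordings with Kir2.2, which interferes much less, titrating its DNA against measured resting potential. This change matters most.
2. We will clamp cells from −120 to +80 mV with each channel and with none, normalizing fluorescence to −120 mV. Each cell will be fitted with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), where A is amplitude, Vh is midpoint and k is slope factor. Parameters from nearly flat curves will not be used.
3. We will calculate ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). Kir2.2 will be accepted if both the loss and the midpoint shift are small.
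4. We will plot each cell's ΔF against current density at −120 mV. If responses scatter and shrink at larger currents, we will test nonconducting Kir2.1-V302M. Suppression that persists without current cannot be clamp error, and series-resistance correction will not remove it.
5. If the assay requires Kir2.1, we will try rEstus2s carrying A79W in its S1 helix. It is largely resistant but slightly slower, so we will remeasure its curve and kinetics.
6. We will convert fluorescence to voltage only with a calibration from cells whose channel expression matches the assay, and then interpolate the concentration giving 20 mV. A 480/400 nm excitation ratio would need the same care.

Evidence for this interference comes from overexpression in two cell lines, and direct binding is only inferred. Our own clamp controls will decide whether the original movies can be used quantitatively.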